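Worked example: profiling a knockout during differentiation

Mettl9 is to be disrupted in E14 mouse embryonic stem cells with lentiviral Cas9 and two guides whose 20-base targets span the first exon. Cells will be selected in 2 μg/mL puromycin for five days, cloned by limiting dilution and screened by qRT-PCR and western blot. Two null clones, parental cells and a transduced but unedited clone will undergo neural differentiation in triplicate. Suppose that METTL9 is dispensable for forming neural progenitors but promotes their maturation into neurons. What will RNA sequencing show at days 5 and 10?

Cas9 cuts where a guide pairs with DNA beside a PAM, and repair leaves deletions or frameshifts that can abolish the protein. During neural differentiation, stem cells first lose pluripotency and become progenitors, which predominate around day 5, and then begin producing neurons by day 10. Bulk RNA sequencing reflects both expression within cells and the proportions of these cell types.

Cas9 can also cut similar sequences elsewhere. To mislead here, an unintended mutation would have to occur in both null clones and alter this particular differentiation. Sharing guides makes a common cut possible, but most such sites are cut inefficiently and lie outside coding sequence, so this is unlikely. A mutation in just one clone would appear as disagreement between the two, while the unedited clone controls for transduction, selection and cloning.

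At day 5, all four lines should therefore look broadly alike, apart from Mettl9 itself and minor clonal differences. Pou5f1 and Nanog will have fallen, and Sox1, Pax6 and Nestin will have risen to similar levels.

By day 10, both null clones should separate from both controls. They will express less Tubb3, Dcx, Map2 and synaptic genes such as Syn1 and Snap25, and may retain more progenitor and cell-cycle transcripts. Downregulated genes should be enriched for neuronal differentiation, axon growth and synapse formation, the signature of progenitors that form normally but mature poorly.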